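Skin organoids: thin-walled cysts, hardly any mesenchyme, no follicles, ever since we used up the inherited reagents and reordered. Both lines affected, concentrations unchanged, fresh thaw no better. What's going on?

Most likely your new BMP4 is more active than the inherited stock, so the same concentration is now an overdose. Too much BMP pushes nearly everything into surface ectoderm, leaving thin cysts without the neural crest-derived mesenchyme that induces follicles.

- Titrate BMP4 first. Try zero, a quarter, a half and your full dose, with about 12 aggregates each per line. The usual range is roughly 2.5 to 5 ng/ml, but some lines need less.
- Weak LDN or FGF2 is next, since that step, around day 3, allows neural crest to form. Add an arm at your current BMP4 dose with fresh stocks, typically at 200 nM and 50 ng/ml final, and check the dilution against the new vial sizes.
- A different Matrigel lot is less likely. If neither change helps, borrow a proven lot, along with working SB431542.

Judge the plate around days 12 to 18. You want a cyst with a darker cell mass at one pole and mesenchyme spreading over it. Confirm with E-cadherin for epithelium and PDGFR-alpha or SOX10 for mesenchyme and crest. Dense neural aggregates mean you've cut BMP4 too far.

Rescue at a lower dose points to BMP4, while rescue by fresh stocks points to the day 3 step. Keep the best two conditions until follicles appear, around day 70, and reserve that BMP4 lot.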